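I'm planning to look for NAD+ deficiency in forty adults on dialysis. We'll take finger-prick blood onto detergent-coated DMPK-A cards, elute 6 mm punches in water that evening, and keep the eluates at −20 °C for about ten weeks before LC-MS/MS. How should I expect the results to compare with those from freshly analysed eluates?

I'd look hardest at the gap between extraction and measurement, because you can't assume that anything has stopped the sample's own reactions. Where those continue, the original constituents dwindle and their products build up. Microscopists meet this when unfixed brain digests itself during weeks of warm staining, leaving far fewer neurons to see.

Your eluate is the unfixed tissue, but two things differ. Cold isn't enough to protect it, and what you measure goes up. NAD+ falls while on the card, yet can rise about 1.5- to 2.7-fold in water eluates at −20 °C, probably because enzymes make it from related metabolites. Detergent-coated cards lie at the low end, so expect roughly half as much again. That rests on thin evidence from healthy people, and your patients may differ, so don't divide it out. A reassuring result couldn't exclude deficiency.

Switch to guanidinium-coated DMPK-B cards, or add two volumes of acetonitrile to each eluate, making 67%, before it enters the freezer. Adding it on thawing is too late. Then compare fresh and ten-week portions from several donors, including some with low NAD+, and accept only 85–115% agreement.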